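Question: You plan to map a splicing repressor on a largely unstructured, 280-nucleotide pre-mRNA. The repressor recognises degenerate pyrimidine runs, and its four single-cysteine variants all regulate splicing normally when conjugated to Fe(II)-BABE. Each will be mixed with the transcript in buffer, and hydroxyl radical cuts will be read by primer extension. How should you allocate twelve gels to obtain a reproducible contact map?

Model answer: Damage from attaching the probe is the obvious concern, but the conjugates still regulate splicing.

The allocation depends more on the pairing of an undiscriminating binder with a long, exposed target. Such a binder spreads over many weak sites, and a probe that reports proximity reports all of them. Replication reduces random error, but this background returns in every repeat.

Here, stray pyrimidine runs can recruit the repressor and be cut. Real contacts would stand out less, so all twelve gels could go towards a map that misses some of them.

The first two gels should therefore establish conditions. Dilute nuclear extract can give clearer cleavage than purified components, probably because its RNA-binding proteins occupy weak sites enough to outweigh radical scavenging. The evidence is thin and the gain uncertain, so compare buffer alone with 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. Use 0.1 µM RNA with conjugate at 0.9 and 1.2 µM.

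Give each condition its own mock-conjugated cysteine-free control. Normalise lanes to invariant bands, divide each band by its control, and keep the condition with the highest reproducible ratios. Spend the remaining gels on independent repeats of all four variants and a binding-site mutant. Score ratios of at least 2 as strong, and give spare lanes to cuts between 1.2 and 2, which vary between experiments.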